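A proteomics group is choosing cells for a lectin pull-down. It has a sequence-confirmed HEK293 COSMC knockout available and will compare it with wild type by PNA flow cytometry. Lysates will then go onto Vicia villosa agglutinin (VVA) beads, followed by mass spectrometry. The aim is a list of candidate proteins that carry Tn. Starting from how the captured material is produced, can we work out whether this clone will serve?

Tn forms when GalNAc is attached to serine or threonine. The synthase C1GALT1, assisted by COSMC, normally extends it to Core 1. Consider a protein with N initiated sites across all its copies, and let f be the fraction extended. The number left for a Tn-binding lectin is

T = N × (1 − f).

In wild type, f is large and little Tn is available. Without COSMC, f becomes small and T approaches N.

Must f be exactly zero? It must when a conclusion rests on Core 1 being absent. A COSMC knockout is unsafe for that purpose in HEK293, where the homolog COSMC2 supports weak PNA staining that is probably leftover Core 1. Such work calls for removing COSMC2 too, or removing C1GALT1.

This group, though, only wants to capture Tn-bearing proteins. Its yield follows 1 − f, which hardly changes between a small f and zero. A few extended glycans do not stop the many Tn sites from binding the beads, and no entry on the list depends on Core 1 being absent. There is no need to measure f, and the ordinary procedure applies.

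1. Run the planned PNA comparison after neuraminidase, confirming that wild type is bright and the clone is much dimmer.
2. Lyse the clone under conditions compatible with lectin binding, and clear the lysate.
3. Incubate equal portions with VVA beads and with beads lacking lectin.
4. Wash both, then elute with free GalNAc.
5. Digest the eluted proteins and identify them by mass spectrometry.
6. List as candidates the proteins reproducibly enriched over the control beads.

Describe Core 1 in these cells as "strongly reduced," and proceed with the existing COSMC knockout.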